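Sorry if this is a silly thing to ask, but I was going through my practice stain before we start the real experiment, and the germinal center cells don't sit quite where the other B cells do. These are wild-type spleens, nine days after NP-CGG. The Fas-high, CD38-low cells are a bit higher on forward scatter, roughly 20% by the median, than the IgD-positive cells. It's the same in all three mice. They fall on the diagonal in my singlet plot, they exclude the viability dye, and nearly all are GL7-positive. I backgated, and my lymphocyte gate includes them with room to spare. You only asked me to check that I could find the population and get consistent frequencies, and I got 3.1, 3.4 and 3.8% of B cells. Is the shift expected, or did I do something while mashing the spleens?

Yes, the shift is expected, and you didn't cause it by mashing. Germinal center B cells are activated and dividing, so they're larger than resting IgD-positive cells and sit higher on forward scatter. Your singlet, viability and GL7 checks support that, and 3.1 to 3.8% is a sensible, consistent result for day nine. You're ready for the real experiment.

There are just three things to carry forward:

1. Keep that generous lymphocyte gate, because a tight one would cut off the largest germinal center cells.
2. Save this run's settings and gates as your template, and keep the same antibody dilutions and cell numbers.
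3. Keep the cells cold and stain promptly, since germinal center cells die quickly and a bigger harvest takes longer.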